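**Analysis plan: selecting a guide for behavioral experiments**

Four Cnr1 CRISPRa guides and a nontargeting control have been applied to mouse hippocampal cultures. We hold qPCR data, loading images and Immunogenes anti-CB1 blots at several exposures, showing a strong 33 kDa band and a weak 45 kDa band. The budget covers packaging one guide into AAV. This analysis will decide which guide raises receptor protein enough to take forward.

We will rank guides by the ~45 kDa signal, measured within its linear range, normalized to loading and divided by its control mean. The ~33 kDa band will be reported separately.

Effective activation should lift the upper band around two- to fivefold and leave the lower essentially unchanged. Ranking by the strongest band or the total could therefore discard a working guide. Knockout validation cannot establish which band tracks increased expression.

Because laboratories report mixed results, we will verify the leading guide in fresh cultures, with both this antibody and a second one, before packaging.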